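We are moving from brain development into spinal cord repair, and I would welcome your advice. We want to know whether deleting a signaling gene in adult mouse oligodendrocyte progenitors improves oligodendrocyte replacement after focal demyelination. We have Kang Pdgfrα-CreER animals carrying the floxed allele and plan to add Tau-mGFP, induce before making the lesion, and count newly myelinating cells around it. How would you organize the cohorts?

Use Rivers Pdgfrα-CreERT2 for the Tau-mGFP cohort, expecting it to mark only some progenitors, together with their offspring. Kang behaves specifically with Rosa26-YFP, but with Tau-mGFP it can blanket the CNS in GFP, even after one tamoxifen dose, leaving repair unscorable. Evidence is scant, so first confirm identifiable cells in your own cord sections at days 7 and 30, including vehicle and Cre-negative animals. Because partial deletion could mask a benefit, run a second cohort using Kang without Tau-mGFP. Provide EdU, verify near-complete progenitor labeling, and compare densities of EdU-labeled, CC1-positive oligodendrocytes.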